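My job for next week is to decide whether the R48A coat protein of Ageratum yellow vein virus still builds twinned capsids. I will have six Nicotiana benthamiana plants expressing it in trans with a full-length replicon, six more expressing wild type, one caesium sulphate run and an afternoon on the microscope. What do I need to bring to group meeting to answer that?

Above all, I must look at how each pair is joined, and call it geminate only if a straight line spans the full width between its halves. In these leaves R48A bands like wild type and makes many adjacent isometric shells without detectable geminates, so bands and pair totals would fool me. I'll dialyse both peaks, negatively stain them identically and score coded micrographs. I expect proper junctions in wild type alone, and on that result I'll present R48A as defective at the interface.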